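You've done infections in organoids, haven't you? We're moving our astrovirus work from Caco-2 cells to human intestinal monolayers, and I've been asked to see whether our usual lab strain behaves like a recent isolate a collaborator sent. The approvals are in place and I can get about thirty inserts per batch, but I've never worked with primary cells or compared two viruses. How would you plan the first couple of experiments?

I haven't done bench work myself, but I'd get the system working with your lab strain before comparing viruses.

1. Pilot with about twelve inserts from one donor, comparing differentiated and undifferentiated monolayers, including mocks. Confirm confluence by electrical resistance, use your usual Caco-2 inoculation apically, and stain for capsid at 24 hours. Include Caco-2 controls, and check trypsin tolerance if you use it.

2. Compare both viruses at the lowest dose that reliably infects and one about 100-fold higher, plus mock, in triplicate. Harvesting at 2 and 72 hours, with medium sampled at 24, takes 30 inserts. Titer the stocks side by side first to match infectious input. Measure RNA increase over the washed baseline, and infectious yield.

Passaged stocks can carry defective particles that interfere as coinfection rises. Yours may not, but if one virus lags only at the higher dose, retest with an independently grown stock.

Repeat across three batches before claiming a difference, since inserts are technical replicates. Ask for the isolate's genotype and passage history now, because trypsin requirements differ among astroviruses.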